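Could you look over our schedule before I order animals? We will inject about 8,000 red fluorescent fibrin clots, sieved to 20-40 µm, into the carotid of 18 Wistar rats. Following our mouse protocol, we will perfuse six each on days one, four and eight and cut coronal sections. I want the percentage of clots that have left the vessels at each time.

Move your sampling into the first hours. Although such clots last days in mice, in rats they can vanish from vessels and parenchyma by day one, leaving nothing to score. Evidence is limited, so pilot your preparation at 0, 1, 3, 6 and 24 hours. Co-inject a small, known dose of green polystyrene beads, and exclude rats with few or none. Divide each clot-to-bead ratio by the time-zero ratio to estimate what remains, then choose times when clots are still plentiful. For extravasation across eight days, use beads, whose percentages will not describe fibrin.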